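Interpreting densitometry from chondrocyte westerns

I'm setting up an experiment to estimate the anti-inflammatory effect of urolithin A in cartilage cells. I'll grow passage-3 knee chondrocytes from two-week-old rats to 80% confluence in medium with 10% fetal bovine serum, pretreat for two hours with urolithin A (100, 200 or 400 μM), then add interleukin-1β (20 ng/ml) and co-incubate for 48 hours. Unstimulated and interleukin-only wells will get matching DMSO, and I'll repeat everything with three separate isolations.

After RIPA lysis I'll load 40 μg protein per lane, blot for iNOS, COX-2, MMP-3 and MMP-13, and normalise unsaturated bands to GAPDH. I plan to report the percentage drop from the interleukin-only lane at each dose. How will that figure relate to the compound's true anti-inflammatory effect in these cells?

The percentage drop will probably overstate the true anti-inflammatory effect, especially at 200 and 400 μM, because it will combine any specific suppression with the effects of cell injury. These blots alone cannot separate the two.

Toxicity would matter little if the doses were well within what the cells tolerate, but urolithin A is normally used at a few to a few tens of micromolar. At 100–400 μM for about 50 hours, growth arrest and loss of viability are likely, and binding to proteins in 10% serum is unlikely to offset that excess. The compound is also poorly soluble in water, so the upper doses may precipitate. The exact toxic threshold in your cells needs measuring, but even 100 μM cannot be assumed safe.

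Loading equal protein and normalising to GAPDH corrects for having fewer cells, but not for the remaining cells being sick. All four targets depend on fresh transcription and translation after interleukin-1β stimulation, whereas GAPDH is abundant, long-lived and already present. Injured cells can therefore make much less iNOS, COX-2 and MMP while their GAPDH bands look normal, producing a convincing dose response. Matched DMSO controls only for the solvent, and three isolations will reproduce the same bias.

Before blotting, test roughly 1–400 μM over the same exposure time, with and without interleukin-1β, and inspect the wells for crystals. Use cell counts with live/dead staining or LDH release, since urolithin A affects mitochondria and can distort metabolic viability assays. Then run the westerns at doses that keep viability and cell number above about 90% of the matched vehicle control, probably somewhere around 1–30 μM. Preserved or restored collagen II synthesis would help exclude a general shutdown of protein production. A drop under those conditions can reasonably be reported as an anti-inflammatory effect.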